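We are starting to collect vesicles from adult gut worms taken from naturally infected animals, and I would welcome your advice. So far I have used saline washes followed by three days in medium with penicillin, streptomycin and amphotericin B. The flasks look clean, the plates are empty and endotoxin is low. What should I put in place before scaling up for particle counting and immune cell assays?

Make two changes, both aimed at mycoplasma. It can persist through your regimen, remain invisible to all three checks and end up among the vesicles, distorting counts and immune responses.

First, supplement your drugs with ciprofloxacin, at 10 µg/mL in all washes and 5 µg/mL in each day's fresh medium. Second, screen every daily collection by mycoplasma PCR or an enzymatic luminescence kit, combining only negative collections that also plate clean.

This dosing has little validation across species, so first compare contamination, worm movement and vesicle activity with and without ciprofloxacin.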